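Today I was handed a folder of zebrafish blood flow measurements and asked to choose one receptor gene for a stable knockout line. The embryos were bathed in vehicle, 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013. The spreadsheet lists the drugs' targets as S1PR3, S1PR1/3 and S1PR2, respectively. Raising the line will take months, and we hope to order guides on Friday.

My choice depends on those targets, but they are mammalian assignments. In zebrafish at these doses, TY52156 points toward S1pr1, and VPC23019 apparently cannot distinguish among S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 doesn't rescue excess S1pr2, so a negative result wouldn't exclude that gene. Since the supporting evidence is slim, I'll check first. I'll overexpress each receptor separately by injecting mRNA at the one-cell stage, then treat from 5.5 to 24 hours. Whichever phenotypes become less frequent than with vehicle will identify each drug's likely targets. Then I'll relabel the spreadsheet and choose.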